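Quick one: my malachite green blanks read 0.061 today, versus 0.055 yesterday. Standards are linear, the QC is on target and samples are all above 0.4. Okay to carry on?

Yes, carry on. A difference of 0.006 is ordinary daily variation for malachite green, and your linear standards and on-target QC show that the assay is working. Use today's blank and curve, and dilute any samples that read above the top standard.

Keep the development time the same for standards and samples, since the colour drifts. If the blank climbs steadily over several runs or suddenly doubles, make fresh reagent and check the water and glassware for phosphate contamination.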